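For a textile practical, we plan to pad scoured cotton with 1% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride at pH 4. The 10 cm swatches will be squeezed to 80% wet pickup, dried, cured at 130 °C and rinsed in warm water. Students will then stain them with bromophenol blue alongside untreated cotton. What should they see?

With any heat-set finish, I check whether it meets wash water while still removable. Cellulose nanofibrils given this same acidic treatment can end up bare when washed before curing, probably because the silane condenses slowly. They need about a day near pH 8 to retain it.

Your swatches, though, reach the oven carrying the silane they picked up. Drying concentrates it, and curing condenses it onto the fibres before the first rinse. This is the conventional pad-dry-cure process, long established for this finish on cotton.

Go ahead at pH 4 as written. Once excess dye is rinsed out, treated swatches should remain distinctly blue, because their ammonium groups hold the anionic dye. Untreated cotton should be nearly white.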